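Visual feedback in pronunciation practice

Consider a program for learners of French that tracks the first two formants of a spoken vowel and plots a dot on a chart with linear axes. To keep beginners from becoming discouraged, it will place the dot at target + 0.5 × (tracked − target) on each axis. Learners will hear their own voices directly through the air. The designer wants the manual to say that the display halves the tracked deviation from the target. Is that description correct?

It is correct. A scaling factor needs checking against recorded output when it drives real-time resynthesis of speech. In a custom Audapter mode, for example, a gain of 0 still leaves about half the measured mid-vowel deviation. Here the audio is untouched, and the dot's coordinates are calculated directly from the tracked values. Halving both coordinate differences halves the distance exactly, so a vowel tracked 80 Hz from the target is drawn 40 Hz away. The designer should keep the factor of 0.5 and print the description as written.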